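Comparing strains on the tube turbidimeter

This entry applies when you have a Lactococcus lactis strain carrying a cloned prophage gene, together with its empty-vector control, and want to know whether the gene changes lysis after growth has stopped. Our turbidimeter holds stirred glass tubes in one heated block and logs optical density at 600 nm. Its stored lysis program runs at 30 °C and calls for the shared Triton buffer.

Running only the stored program can lead you to record an active gene as having no effect. Triton permeabilizes membranes and may conceal differences that depend on them, while cells in plain buffer at 30 °C may lyse too slowly to show anything. Always include 37 °C without detergent as a principal comparison.

1. Schedule runs at 30 and 37 °C, each with plain tubes and tubes containing 0.05% Triton X-100. This separates the effect of warming from that of detergent. Borrow a second block so that neither set waits.
2. When positions are scarce, give up heat-killed controls first and retain both 37 °C treatments, because together they can expose masking.
3. Raise a minimum of three independent cultures per strain to roughly OD600 0.6. Duplicate tubes from one culture cannot show biological variation.
4. Collect the cells (5,000 × g, 15 minutes, 4 °C), wash once with 50 mM potassium phosphate, pH 7.0, and adjust to roughly OD600 0.7 in fresh buffer. This removes nutrients and evens out starting density.
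5. Distribute each suspension over all four treatments, so that they share the same starting material.
6. Log readings at 15-minute intervals. Prolong slow runs, since two nearly unchanged suspensions cannot establish equivalence.
7. Subtract the matching blank and express lysis as 100 × (1 − ODt/OD0), which scales each reading to its own starting value.
8. Assess the strain difference within each treatment against culture-to-culture spread, then repeat on a fresh day to exclude a one-off. Look in both directions, as prophage genes may also protect cells.
9. Check halos on killed Micrococcus agar to help interpret a difference. Equal halos and a gap confined to plain buffer suggest membrane involvement. A gap that remains in Triton makes wall or hydrolase changes likelier.

The basis for this entry is a single strain family, and the membrane mechanism is a hypothesis. Run the full set for each new background, and test growing cultures separately before drawing conclusions about them.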